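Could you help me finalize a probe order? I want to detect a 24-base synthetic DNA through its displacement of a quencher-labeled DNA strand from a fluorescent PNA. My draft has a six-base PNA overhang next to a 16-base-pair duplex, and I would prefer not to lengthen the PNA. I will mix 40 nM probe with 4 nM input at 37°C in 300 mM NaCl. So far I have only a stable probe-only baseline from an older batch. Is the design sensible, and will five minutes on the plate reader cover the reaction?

Lengthen the overhang to ten bases and book at least an hour. A six-base toehold usually brings all-DNA displacement to its ceiling near 10⁶ M⁻¹s⁻¹. With a PNA–DNA duplex under your conditions, the rate keeps rising through ten bases and only then approaches 10⁵ M⁻¹s⁻¹, probably in part because the input must break strong PNA–DNA pairs.

1. Redistribute your 22 bases into a ten-base toehold and a 12-base-pair duplex. Each toehold base omitted costs up to about twofold in rate, whereas trimming four duplex pairs should matter little. Confirm that the shorter duplex stays stable at 37°C.
2. Avoid purine-rich or self-complementary PNA, which can aggregate or fold. Check that the input has no hairpin and matches perfectly around the toehold–duplex junction.
3. Make the quencher strand from natural D-DNA. L-DNA resists nucleases but is displaced more slowly.
4. Estimate the time to 90% signal as t90 ≈ 2.3/(kR), where R is the concentration of excess probe. At 40 nM, an optimistic k of 10⁵ M⁻¹s⁻¹ gives about 10 minutes. A cautious 3 × 10⁴ M⁻¹s⁻¹ gives about 32 minutes.
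5. Run pure input beside a probe-only well, reading every 20 seconds for at least an hour.
6. Establish the endpoint independently, for example by annealing an identical mixture and reading it at 37°C. A slow trace can look finished too early.
7. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)] and calculate k = k_obs/R. Repeat at 80 nM probe, where k_obs should double, although background will also rise.
8. Set your routine reading window from that measured rate.

These planning figures rest on one family of unstructured sequences measured through a separate downstream reporter. Your GC content and directly attached labels could shift them, so complete the pilot before fixing the protocol.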